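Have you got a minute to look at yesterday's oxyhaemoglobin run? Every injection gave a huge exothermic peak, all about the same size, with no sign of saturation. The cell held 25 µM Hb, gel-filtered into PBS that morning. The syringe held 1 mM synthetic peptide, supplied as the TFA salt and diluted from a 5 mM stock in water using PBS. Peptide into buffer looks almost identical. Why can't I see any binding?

Any binding is almost certainly buried under the heat of mixing mismatched solutions, since your blank gives the same peaks without Hb. This run can't tell you whether the peptide binds. There are three causes to consider, and you may well have both of the first two.

1. The peptide solution is probably too acidic. TFA salts can carry enough acid to shift PBS at 1 mM peptide, so every injection releases heat of neutralisation. Check the leftover syringe solution with a microelectrode, and adjust it with dilute NaOH to within 0.05 units of the Hb.
2. The salt concentrations differ. A fivefold dilution from water leaves you injecting 80% PBS into full-strength PBS. Dissolve the peptide directly in the buffer used for the gel filtration, then correct the pH.
3. The peptide may self-associate and come apart on dilution. This is less likely, as those heats usually shrink through the run. Suspect it if the blank stays large after matching, and lower the syringe concentration.

Measure the pH first, then inject 80% PBS without peptide into PBS to see how much the salt contributes.

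For the repeat, I'd dialyse the peptide in a 100 to 500 Da membrane, or desalt it on G-10 if it is comfortably above 700 Da, using the same bottle of PBS as for the Hb. That fixes both mismatches and removes most of the TFA. Recheck the pH and concentration afterwards. If the peptide is too small, dissolve and adjust it as above, or order the acetate salt.

Run the blank before loading any Hb, aiming for small, even peaks not much larger than buffer into buffer. If the Hb titration then looks flat too, try 15 or 35 °C in case the enthalpy is near zero. Binding with a Kd around 100 µM or weaker is also easy to miss at 25 µM Hb, so raise that to 100 µM with 2 mM peptide, or check by fluorescence anisotropy.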